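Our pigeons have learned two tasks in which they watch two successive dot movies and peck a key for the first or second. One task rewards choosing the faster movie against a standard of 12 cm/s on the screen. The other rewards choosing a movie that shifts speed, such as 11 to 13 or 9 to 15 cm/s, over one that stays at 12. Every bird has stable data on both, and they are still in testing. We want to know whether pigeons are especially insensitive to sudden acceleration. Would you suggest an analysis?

Begin by relabelling each shifting movie by how far it finishes above 12, so that 9 to 15 counts as 3 cm/s. A bird can earn its food just by choosing the movie that ends faster, much as your other task taught it to do. If it needs 3 cm/s for that, its Weber fraction is 0.25. Crediting it with the entire shift gives 0.50, and dividing that shift by 9 gives 0.67. You would be reporting insensitivity created by arithmetic.

Here is the sequence I would follow.

1. For every bird, fit one curve against d, the final speed minus 12, and another against Δ, the steady test speed minus 12. Use screen speeds for both, and extract thresholds at one accuracy, such as 75%.
2. Make d/12 versus Δ/12 your main figure. Put the entire shift, 2d, in a clearly marked additional analysis.
3. Work out d/Δ for each bird, with a bootstrap confidence interval.
4. Judge that ratio against two benchmarks, assuming each speed estimate carries independent Gaussian noise σ. The steady task has d′ = Δ/(√2σ). A bird comparing endings has d′ = d/(√2σ), so its ratio should be 1. A bird comparing how much each movie changed has d′ = 2d/(2σ), so its ratio should be 0.71. You have grounds for an extra cost only if the ratio is reliably greater than 1.
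5. Add occasional probes to the steady task, with identical speeds but one movie running longer and its dots travelling farther. Test choices against 50% with a binomial test. Attraction to that movie suggests the bird uses distance, while avoidance suggests it uses duration.

Similar thresholds would fit an endpoint strategy without demonstrating it, and the evidence is limited even in people. To learn whether your birds perceive the shift itself, vary the two movies' base speeds enough that starts and endings no longer predict reward.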